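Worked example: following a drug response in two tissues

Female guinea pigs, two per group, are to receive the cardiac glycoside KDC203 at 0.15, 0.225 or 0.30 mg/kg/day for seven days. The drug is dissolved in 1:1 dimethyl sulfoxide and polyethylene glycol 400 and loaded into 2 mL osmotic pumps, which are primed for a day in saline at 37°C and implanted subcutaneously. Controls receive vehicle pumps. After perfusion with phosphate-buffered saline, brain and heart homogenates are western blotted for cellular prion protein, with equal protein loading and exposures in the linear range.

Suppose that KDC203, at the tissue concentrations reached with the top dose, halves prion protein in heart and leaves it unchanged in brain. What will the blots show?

Your delivery figures are worth checking first. A one-week, 2 mL pump runs at roughly 10 µL an hour, or 0.24 mL a day. Priming plus seven days uses at most about 1.9 mL, so the margin is slim and you should collect on schedule. Even if flow tailed off in the last few hours, that would hardly reverse a week's effect on a protein that turns over in roughly a day to several days. For a 400 g animal, the top dose is 0.12 mg a day, requiring only about 0.5 mg/mL, which is modest for this solvent.

The vehicle could conceivably alter drug action, but you are delivering only about 0.12 mL of each solvent daily, or 0.3 mL/kg, slowly diluted into a few hundred millilitres of body water. That is unlikely to change potency appreciably, and 50% dimethyl sulfoxide in polyethylene glycol is compatible with these pumps. Your controls receive the same mixture, and the assumed halving already applies to the tissue concentrations achieved.

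Brain contains much more prion protein than heart, so a shared exposure could saturate one or miss the other. Keeping each tissue in its linear range deals with that.

You should see heart prion protein bands at about half the vehicle intensity at 0.30 mg/kg/day, with brain bands matching their controls. The lower doses will probably give smaller or similar reductions in heart, although two animals per group may not resolve a neat gradient.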